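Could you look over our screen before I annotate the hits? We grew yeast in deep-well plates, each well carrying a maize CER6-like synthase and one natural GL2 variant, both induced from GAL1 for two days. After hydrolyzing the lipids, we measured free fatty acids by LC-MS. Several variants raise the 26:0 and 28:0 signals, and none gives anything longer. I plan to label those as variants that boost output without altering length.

Hold that label. Galactose induction can make a maize partner that lengthens chains appear merely to boost output, and LC-MS cannot find a product the cells never made.

Move both genes behind constitutive GPD on high-copy plasmids. Regrow the plates using a wild-type diploid, in selective glucose for 72 hours at 30°C. Change promoter, sugar and duration together, since their separate contributions are unknown. Include empty-vector and both single-gene wells, verify detection with a 30:0 standard, and look for longer products unique to pairs. Check a second diploid before annotating.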